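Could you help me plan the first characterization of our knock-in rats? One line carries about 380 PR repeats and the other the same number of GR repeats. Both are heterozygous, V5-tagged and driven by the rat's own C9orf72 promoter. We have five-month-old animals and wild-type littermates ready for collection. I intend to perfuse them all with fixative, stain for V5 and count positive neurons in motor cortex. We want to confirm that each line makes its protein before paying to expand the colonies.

Please keep unfixed tissue from every animal, and base the colony decision on RNA and lysate. In knock-in mice, long polyPR made from an endogenous promoter can be invisible in sections while identically tagged polyGR stains clearly. Your count could lead you to discard a working line. An anti-PR stain may fail too, since both antibodies need enough accessible epitope in fixed tissue.

1. Perfuse with saline, freeze one hemisphere and fix the other.

2. Run quantitative RT-PCR with one primer across an upstream exon junction and one in V5. This amplifies sequence common to both lines, avoids the repeat and excludes the wild-type allele. Subtract the housekeeping Ct from the target Ct to get ΔCt, subtract the GR line's mean ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).

3. Homogenize frozen cortex in RIPA buffer with 2% SDS. Sonicate, spin at 13,000g for 20 minutes at room temperature, and keep the supernatant.

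4. Measure each repeat with a sensitive sandwich immunoassay, such as electrochemiluminescence. Wild-type lysate defines background, and the opposite line checks specificity. Without calibration, the two assays cannot tell you which protein is more abundant.

5. Pilot anti-V5 and anti-PR on a few sections. Use GR tissue as the V5 control and, if available, tissue with known polyPR aggregates as the anti-PR control. Count neurons only where signal exceeds wild type.

If PR lysate is positive and the sections are blank, keep the line and phenotype it, because neurons can still be lost. Report the protein as expressed with unknown localization, showing the images beside the RNA and immunoassay data. If lysate is negative too, check assay sensitivity and repeat integrity.

The mouse evidence is thin and the cause is unresolved, so let the pilot tell you whether rats behave the same way.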